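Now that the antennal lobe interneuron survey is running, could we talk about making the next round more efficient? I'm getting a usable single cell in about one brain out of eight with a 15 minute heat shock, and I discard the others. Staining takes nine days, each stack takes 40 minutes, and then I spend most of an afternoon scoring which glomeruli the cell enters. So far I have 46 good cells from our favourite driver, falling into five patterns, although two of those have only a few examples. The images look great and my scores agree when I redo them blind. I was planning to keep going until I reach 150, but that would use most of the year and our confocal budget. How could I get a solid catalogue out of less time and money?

I'd switch to MultiColor FlpOut, since separate colours can give you several scorable cells per stained brain. Pilot heat shocks of about 8, 15 and 25 minutes, going shorter if your discards are crowded and longer if they're blank. If you keep your current reporter, screen native fluorescence before staining.

You probably don't need 150. Assuming unbiased labelling, 60 cells give a 95% chance of seeing a pattern with 5% frequency. I'd stop when each pattern has five or six examples and 20 consecutive cells add nothing new, then check for missed types against the hemibrain.

Spend some of the savings on an independent driver. A line may occasionally stunt the arbors it labels, which more cells from it won't reveal. Call patterns defined only by missing glomeruli putative until the second line or hemibrain reproduces them.

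Since your scoring is reliable, classify familiar patterns from quick, coarse stacks and diagnostic glomeruli, after validating that shortcut on your 46. Save full imaging and scoring for rare or odd cells.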